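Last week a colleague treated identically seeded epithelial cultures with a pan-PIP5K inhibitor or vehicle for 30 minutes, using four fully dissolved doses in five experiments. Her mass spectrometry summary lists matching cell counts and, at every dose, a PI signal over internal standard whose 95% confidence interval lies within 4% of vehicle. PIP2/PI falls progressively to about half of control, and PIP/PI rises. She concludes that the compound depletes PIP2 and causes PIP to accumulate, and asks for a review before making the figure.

Ratios to PI mislead when the treatment changes PI per cell. That can happen after about two days of combined PIP5Kα and PIP5Kγ knockdown, even in viable cultures, although nobody knows how general the effect is. A falling denominator then conceals PIP2 loss and makes steady PIP look elevated. In this brief treatment, however, PI measured against its own standard stayed within 4% of vehicle, with matching cell numbers. Her reading is right, and she should finish the analysis as usual.

First, she should correct each lipid for recovery with its internal standard and divide PIP and PIP2 by the corrected PI from the same sample.

Second, she should express each ratio relative to the vehicle in its own experiment. The figure should show these values against dose, with confidence intervals based on the five independent experiments.

Third, she should state the PI result in the legend. The fold change in PIP2 per cell equals the fold change in PIP2/PI multiplied by the fold change in PI per cell. With a ratio of 0.50 and PI between 0.96 and 1.04, the estimate moves only between 0.48 and 0.52, which leaves her conclusion intact.

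Fourth, she should report the concentrations applied to the cells, since effective cellular doses can be far higher than those that inhibit purified enzyme.

There is no reason to renormalize to total protein or a loading control. Doing so would probably add scatter, and there is no meaningful bias to remove.

If she later wants to attribute the effect specifically to PIP5K, the usual confirmation is a second inhibitor, bearing in mind that chemical relatives can share off-target effects. Her present claim, that this compound lowers PIP2 and raises PIP, is supported, and she can make the figure with the ratios she has.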